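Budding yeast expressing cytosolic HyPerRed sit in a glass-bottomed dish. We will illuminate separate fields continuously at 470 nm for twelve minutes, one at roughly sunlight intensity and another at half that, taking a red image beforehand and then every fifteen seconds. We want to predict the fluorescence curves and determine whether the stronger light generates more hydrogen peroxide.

Fluorescence depends on how much sensor remains fluorescent and how oxidized it is. Dividing a cell's median brightness by its pre-illumination value therefore gives

f_sensor(t, I) = B(t, I) × G(t, I),

where B is the fraction surviving bleaching at intensity I, and G is the gain from oxidation.

G cannot exceed about two, but B keeps shrinking, because blue light bleaches even this red protein. The factors may briefly cancel. Predict curves that hold at 1.0 for about two minutes and then fall, with the stronger light steeper and lower despite making more peroxide. That timing rests on limited evidence, so check it on your microscope.

Isolating G requires measuring B independently, since a decay fitted to the sensor would swallow real signal. Image peroxide-insensitive HyPerRed-C199S identically at both intensities. Its G is 1, so, assuming both probes bleach alike, its normalized average equals B. Hence

G(t, I) = f_sensor(t, I)/mean[f_C199S(t, I)].

Peroxide makes the sensor fade less than C199S. Expect this quotient, a relative measure, to climb above 1, and further under stronger light.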